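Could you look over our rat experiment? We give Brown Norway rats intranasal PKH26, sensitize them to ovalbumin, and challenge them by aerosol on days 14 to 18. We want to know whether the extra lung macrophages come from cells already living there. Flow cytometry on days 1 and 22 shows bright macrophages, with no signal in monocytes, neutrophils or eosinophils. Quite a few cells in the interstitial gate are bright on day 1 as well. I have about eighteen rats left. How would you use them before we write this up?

Put them into the challenge week. Dendritic cells can pick up PKH26 temporarily in allergic lungs, perhaps by eating labeled cells, and be counted as resident macrophages. Your two dates could miss this entirely, and monocytes and granulocytes can stay negative while it happens. The evidence is limited and comes from mice, so you need to measure it in rats.

First, harvest four labeled ovalbumin rats and three or four labeled saline rats on day 15, within 24 hours of the first challenge. Repeat on day 18 or 19. Include an undyed ovalbumin rat each time to set autofluorescence thresholds. Shift these dates if your macrophage turnover peaks elsewhere, and do not stop after one negative harvest.

Second, use one panel throughout, covering dendritic cells, monocytes, eosinophils, neutrophils, and alveolar and interstitial macrophages. CD11c, CD11b and MHCII will not reliably distinguish dendritic cells from interstitial macrophages. Use their lower CD68, confirm that separation in rat lung, and fix the gates with the dye channel hidden.

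Third, tabulate each population's labeled count and its labeled fraction, meaning labeled cells over all cells in the gate. You need both because dendritic cells may become scarcer when challenges start.

Fourth, calculate a separate day 1 baseline for each macrophage compartment. Your bright interstitial cells do not mean the instillation failed, although you should check that gate for alveolar contamination. Expect some residents to start unlabeled. If numbers climb while the fraction holds, local division is plausible, and Ki67 can support it. If the fraction drops, consider both recruitment and dye dilution.

Finally, call the label specific if the non-macrophage populations stay close to controls during challenge. Should dendritic cells light up, exclude them more strictly and see whether your conclusion holds. In that case, the paper will need more than dye to establish residency.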